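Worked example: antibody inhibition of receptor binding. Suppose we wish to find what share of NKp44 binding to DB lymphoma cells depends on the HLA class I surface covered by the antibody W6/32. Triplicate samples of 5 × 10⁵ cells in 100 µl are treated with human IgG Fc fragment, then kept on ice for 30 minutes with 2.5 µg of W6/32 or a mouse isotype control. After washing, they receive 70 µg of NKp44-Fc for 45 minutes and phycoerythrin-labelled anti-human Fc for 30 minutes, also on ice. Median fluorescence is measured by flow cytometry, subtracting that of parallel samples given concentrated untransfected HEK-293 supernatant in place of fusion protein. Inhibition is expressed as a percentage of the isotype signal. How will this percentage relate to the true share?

The dose of W6/32 matters because any HLA class I left uncovered would make inhibition understate the true share. Here, 2.5 µg of IgG is roughly 10¹³ molecules, or 2 × 10⁷ per cell. Even at a generous million HLA molecules per cell, that is a twentyfold excess. The concentration, about 170 nM, is also well above that needed to saturate a high-affinity antibody's sites, and bivalent binding on ice keeps it largely in place after washing. Blocking should therefore be essentially complete, and the percentage inhibition should closely match the true share. For example, background-corrected medians of 1,000 with isotype and 400 with W6/32 would mean that about 60% of binding depends on that surface.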